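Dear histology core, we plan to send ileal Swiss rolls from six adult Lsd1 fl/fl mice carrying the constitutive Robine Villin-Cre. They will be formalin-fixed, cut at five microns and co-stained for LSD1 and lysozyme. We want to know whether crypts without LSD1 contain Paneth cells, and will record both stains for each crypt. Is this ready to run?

Yes, after considering one thing. You rely on a deletion that may reach only some cells, and those left intact can hide a defect when the measurement pools everything together.

That can happen with your line. It can leave 10-40% of the epithelium LSD1-positive, and the mice look healthy, probably because those patches compensate. Complete deletion with JAX 021504 causes poor growth and diarrhea. Reports from other labs are mixed, so anyone studying the whole animal should check their driver's coverage before breeding.

Your answer, however, comes from individual crypts, each classified by its own LSD1 signal. An undeleted crypt won't be counted as mutant, and it gives you a control on the same slide. Keep your driver, send the rolls, and compare lysozyme in positive and negative crypts as planned.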